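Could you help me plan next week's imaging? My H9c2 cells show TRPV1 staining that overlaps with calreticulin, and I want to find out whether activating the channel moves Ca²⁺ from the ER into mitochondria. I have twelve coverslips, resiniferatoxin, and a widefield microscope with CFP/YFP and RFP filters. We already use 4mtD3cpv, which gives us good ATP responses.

Most people would start with the trusted FRET sensor and a nanomolar dose, and could easily get a misleading flat line. SERCA recaptures Ca²⁺ as it trickles out, so the matrix may barely move from its resting 0.1 µM. With a Kd near 0.6 µM, 4mtD3cpv can miss that change while reporting ATP perfectly well. Give up the ratio and transfect mito-R-GECO1, whose reported Kd is about 0.14 µM.

After 48 hours, image every 5 seconds in Ca²⁺-free buffer with 1 mM EGTA. Collect a baseline, add resiniferatoxin, and follow the next several minutes. Titrate up to 10 µM, because ER-resident TRPV1 may need that much. Do not pretreat, as matrix Ca²⁺ can be below baseline by 30 minutes. End with 1 µM ionomycin to verify the sensor and stores.

Subtract background, calculate (F − F₀)/F₀ using each cell's baseline as F₀, and compare with time-matched vehicle. Support for this sensor choice is limited, and alkalinization also brightens R-GECO1, so measure matrix pH and ER release on spare coverslips.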